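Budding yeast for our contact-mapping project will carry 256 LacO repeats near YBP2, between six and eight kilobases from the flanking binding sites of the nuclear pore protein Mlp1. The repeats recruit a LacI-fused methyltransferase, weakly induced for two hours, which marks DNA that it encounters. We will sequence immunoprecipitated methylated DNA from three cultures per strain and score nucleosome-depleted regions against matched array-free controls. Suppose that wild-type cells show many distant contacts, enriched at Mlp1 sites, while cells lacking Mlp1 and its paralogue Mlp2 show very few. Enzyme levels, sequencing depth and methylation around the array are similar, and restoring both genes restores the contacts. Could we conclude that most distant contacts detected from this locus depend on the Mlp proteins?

What gets counted is methylated DNA pulled down by an antibody, and a distant region scores as a contact when it yields more reads with the array than without it. Freely diffusing enzyme will also mark open DNA, but the matched array-free controls measure that background. With similar enzyme levels, an excess that requires the array is reasonably attributed to encounters with it.

The assumption carrying most weight is that missing signal in the mutant means missing encounters, when it could mean a less sensitive assay. A shortened array or poorer recruitment would reduce marking everywhere, including next door, yet local methylation is similar. Comparable sequencing depth and three cultures per strain also make a sampling failure unlikely. Distant regions could conceivably become less accessible, but most would have to close while those near the array stayed open. Wholesale closure of nucleosome-depleted promoters is implausible in growing yeast, and modest changes would affect the matched background too.

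I next consider whether the array manufactures the interactions. Its 256 repeats add roughly ten kilobases of protein-bound DNA, which could influence how the locus behaves. However, the flanking Mlp1 sites lie kilobases from the insertion, so it does not interrupt them, and both strains carry the same construct. The claim concerns contacts detected from this locus, which is just what is being compared.

Could something else about the mutant be responsible? An unrelated mutation would persist when both genes were restored, so the return of the contacts argues strongly against that. Losing the Mlp proteins does alter RNA export and nuclear organization, and the effect might pass through such changes. That would still be dependence, since the statement does not say that the proteins physically bridge the sites.

Yes, given those results, I would conclude with good confidence that most distant contacts detected from this locus depend on the Mlp proteins.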